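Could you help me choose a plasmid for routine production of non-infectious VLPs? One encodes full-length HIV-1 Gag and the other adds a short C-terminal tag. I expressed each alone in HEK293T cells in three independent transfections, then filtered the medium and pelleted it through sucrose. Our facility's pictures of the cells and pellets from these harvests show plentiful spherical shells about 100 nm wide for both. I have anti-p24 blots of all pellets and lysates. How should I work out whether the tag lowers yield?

Your blots are suitable for this, so go ahead with ordinary densitometry. Pellet bands can mislead when they are the only evidence that a construct assembles, because defective Gag can be shed in sedimenting material without forming particles. You have already seen proper shells from both constructs in the very harvests you are comparing, so that question is answered.

Check that the bands fall within the linear range of detection, subtract background, and correct for the fraction of each sample loaded. For each transfection, calculate relative release as 100 × (tagged pellet/lysate) / (untagged pellet/lysate). Plot the three values with their mean and spread.

Since you care about production, also compare pellet Gag per millilitre of medium. If that falls while relative release stays near 100%, the tagged plasmid is probably just giving less Gag in the cells. If relative release falls too, the tag may be reducing export. Choose the tagged version if its yield meets your needs. This decision requires no further imaging.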